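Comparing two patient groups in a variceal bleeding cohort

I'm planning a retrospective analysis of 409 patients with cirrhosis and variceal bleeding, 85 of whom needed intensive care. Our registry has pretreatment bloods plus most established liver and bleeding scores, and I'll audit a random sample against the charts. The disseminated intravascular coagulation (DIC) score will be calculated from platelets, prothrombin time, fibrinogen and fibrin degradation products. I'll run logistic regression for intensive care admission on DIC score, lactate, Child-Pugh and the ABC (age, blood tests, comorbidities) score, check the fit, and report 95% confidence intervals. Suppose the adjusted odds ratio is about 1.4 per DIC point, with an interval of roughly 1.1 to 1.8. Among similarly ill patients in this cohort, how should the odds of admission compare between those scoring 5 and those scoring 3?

Logistic regression adds a fixed amount to the log odds for each DIC point, so odds ratios multiply across points while the other covariates are held constant. A two-point difference therefore means squaring the per-point ratio and its confidence limits.

Could the effect be a product of choosing Child-Pugh and ABC over other scores? For that, an alternative would have to capture a good deal of severity that your model misses and that DIC tracks. Child-Pugh already covers bilirubin, albumin, prothrombin time, ascites and encephalopathy, ABC adds age, renal function and comorbidity, and lactate reflects shock. Alternatives such as MELD or AIMS65 largely reuse that information, so swapping them in would probably shift the estimate only modestly.

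**Patients scoring 5 should have about twice the odds of intensive care admission** of those scoring 3 with the same lactate, Child-Pugh and ABC values. The estimate is 1.4² = 1.96, with a 95% interval of roughly 1.2 to 3.2. For illustration, a 15% chance of admission at a score of 3 would correspond to about 26% at 5.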